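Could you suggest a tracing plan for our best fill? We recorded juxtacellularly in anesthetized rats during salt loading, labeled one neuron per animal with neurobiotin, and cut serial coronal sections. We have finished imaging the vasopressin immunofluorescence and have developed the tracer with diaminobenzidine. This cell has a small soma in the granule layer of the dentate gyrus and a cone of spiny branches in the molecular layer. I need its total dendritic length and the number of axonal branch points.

The usual approach is to find one axon and call the rest dendrites, which miscounts any cell with additional axons. That matters for vasopressin magnocellular neurons, whose somata and proximal dendrites can give off several axon-like processes. Yours, however, is a dentate granule cell, so the usual approach is right. Identify the thin mossy fiber entering the hilus, follow it toward CA3, and count its branch points, including those on its hilar collaterals. Then trace the spiny tree as dendrite and sum its length across sections, allowing for shrinkage.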